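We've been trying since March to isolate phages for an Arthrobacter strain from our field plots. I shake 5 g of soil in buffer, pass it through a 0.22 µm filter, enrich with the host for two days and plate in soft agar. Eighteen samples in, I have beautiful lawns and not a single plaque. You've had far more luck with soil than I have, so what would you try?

I'd stop filtering before enrichment, because many phages stick to soil and get discarded with it. Shake 5 to 10 g of soil in 25 mL of broth with 0.5 mL of host culture for two days at 25 to 28°C, then spin, filter at 0.45 µm and spot.

In the same run, I would also change these:

- Add 2 to 4 mM calcium chloride to broth and agar, since many phages need it. PYCa medium works well.
- Use young cells in 0.35 to 0.4% top agar, as heavy lawns hide small plaques.
- Sample fresh, moist root-zone soil where your strain originated, plus compost.

Run a known phage host, such as Arthrobacter globiformis B-2979, in parallel. If only that yields plaques, your strain is probably the obstacle, so try other plot isolates.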